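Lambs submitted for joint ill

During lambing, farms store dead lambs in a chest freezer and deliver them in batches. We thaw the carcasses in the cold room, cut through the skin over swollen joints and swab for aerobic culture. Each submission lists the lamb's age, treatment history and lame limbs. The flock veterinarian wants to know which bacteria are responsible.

1. Start with a normal-looking joint as a control, because contamination remains common even after careful preparation.
2. **Clean each site and apply 70% alcohol before flaming.** Brief heat alone can miss bacteria in wool and folds.
3. Let it evaporate and remove the bottle and wipes to prevent fire.
4. Flame for 2–4 seconds, incise with a fresh sterile blade and swab, avoiding the edges.
5. Distrust organisms equally common in controls, since they may come from skin.
6. Track the fraction of mixed cultures. Alcohol may roughly halve it, but evidence is limited and comes from piglets.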